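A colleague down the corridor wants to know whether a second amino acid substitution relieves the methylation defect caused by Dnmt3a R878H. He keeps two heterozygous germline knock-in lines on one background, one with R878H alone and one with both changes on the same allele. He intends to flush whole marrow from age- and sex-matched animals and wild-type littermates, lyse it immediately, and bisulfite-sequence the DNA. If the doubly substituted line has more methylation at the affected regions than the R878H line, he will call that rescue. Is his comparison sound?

A bisulfite measurement records the methylation of whichever cells are present at lysis, so it reflects both the animal and anything done to the cells after harvest. That handling matters in retroviral rescue experiments. Lineage-depleted R878H/+ mouse marrow grown for two weeks in cytokines with only an empty vector has more methylation at its hypomethylated regions than fresh mutant marrow. In that design, a construct earns credit only for the gain above an empty-vector culture of the same age.

His marrow, however, goes whole from the bone into lysis buffer. There is no time in culture for an enzyme to remethylate the regions, and no depletion or expansion to favor cells that were already more methylated. Fresh R878H/+ marrow is the correct baseline, and the ordinary procedure applies.

1. Harvest the three groups as planned, and extract DNA from each mouse separately.
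2. Bisulfite-convert and sequence the samples, then calculate the methylated fraction of reads at each CpG.
3. Define hypomethylated regions by comparing R878H/+ marrow with wild-type marrow.
4. Score those same regions in every animal, including the doubly substituted mice, and average them to obtain one value per mouse.
5. Subtract the R878H/+ group mean from the doubly substituted group mean, and calculate a confidence interval with mice as the replicates.
6. Divide that difference by the gap between wild type and R878H/+ to express it as the fraction of the defect relieved. Zero means no improvement, and one means wild-type methylation.

The review finds nothing to change. He should go ahead with the three groups of fresh marrow and report a clear gain over the R878H/+ line as rescue by the second substitution.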